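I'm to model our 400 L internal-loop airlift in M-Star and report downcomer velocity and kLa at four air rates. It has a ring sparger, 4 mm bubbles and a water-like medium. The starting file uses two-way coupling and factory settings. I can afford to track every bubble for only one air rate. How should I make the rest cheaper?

Parcels are the obvious economy, but I'd be bundling the very things that drive the flow. When one object represents many, preserving their amount needn't preserve their effect. That depends on how the software multiplies it.

M-Star has by default multiplied one bubble's force by the square root of the parcel count. Fifty bubbles would push like seven, and I'd report about half the proper circulation. Nor would kLa warn me, since slower liquid retains bubbles longer and their extra area keeps it nearly unchanged.

So I'll first check the third-law coupling exponent in our version and set it to 1, which restores individual-bubble velocities at pilot scale. Then I'll try parcels of 50, comparing time-averaged velocity, holdup and kLa separately with my one fully tracked run. I'll note in the file that this exponent can be unstable at industrial scale.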